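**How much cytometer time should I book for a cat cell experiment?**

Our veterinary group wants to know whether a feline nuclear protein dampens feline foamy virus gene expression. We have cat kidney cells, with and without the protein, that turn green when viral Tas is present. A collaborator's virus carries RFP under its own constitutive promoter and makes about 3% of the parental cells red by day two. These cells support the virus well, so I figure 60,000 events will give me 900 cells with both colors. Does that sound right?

Budget about 300,000 events for the control and possibly millions for cells with the protein, assuming at first that only a tenth of red control cells will be green.

Your arithmetic assumes half. However, Tas production has to begin at a weak internal promoter, and your RFP shines whether or not that happens. Even in a good host line, most marked cells may hold silent or defective genomes. The one-tenth estimate has narrow support, from human cells, so you must check it in yours.

1. Keep the constitutive marker. RFP tied to Tas through a 2A peptide is useful for counting active infections, but its excellent overlap comes from leaving the inactive ones invisible.

2. Do a small infection at low multiplicity. At day two, measure f, the fraction of cells that are red, and p, the fraction of those that are green.

3. Acquire N = k/(f × p) cells for k dual-color events. For you, 900/(0.03 × 0.1) is 300,000. The relative standard error on p, sqrt((1 − p)/k), is then about 3%.

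4. Redo the sum for each arm. If the protein brought both f and p to 0.01, the same target would take nine million cells.

5. Present RFP titer alongside p. Your marker should reveal an internal promoter inhibitor chiefly through falling p, with a smaller titer loss. A Tas-linked marker would show lost titer with overlap still high.

6. Verify the indicator using an unrelated vector that constitutively expresses linked RFP and feline foamy virus Tas. Expect mostly double positives, bearing in mind that the Tas dose may exceed that of infection.

7. Compare integration between your lines by counting resistant colonies from a single-cycle vector carrying a constitutive drug resistance gene. Include an integrase inhibitor control.

8. Add that inhibitor to a spare infection at 24 hours. An unchanged 48-hour reading argues against secondary spread.

Finally, reserve the word "latent" until you can reactivate the red-only cells. Broken genomes or interference from the RFP insert could explain them equally well.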